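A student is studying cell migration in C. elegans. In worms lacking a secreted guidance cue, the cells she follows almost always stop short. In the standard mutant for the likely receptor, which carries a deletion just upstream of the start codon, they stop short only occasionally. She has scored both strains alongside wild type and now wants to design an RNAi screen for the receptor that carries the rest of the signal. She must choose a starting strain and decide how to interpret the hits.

A mutant phenotype shows a gene's full contribution only if the allele eliminates its function. A little surviving protein can do most of the job, even in a strain long accepted as null.

**Question 1. What must she establish before choosing a strain?**

She must find out whether the mutant still makes receptor. Its coding sequence is intact, so any remaining transcription could yield working protein. A severe defect in another tissue would not settle this, since tissues can need different amounts.

She should blot for the receptor at the stage of migration, using the relevant tissue if practical. Wild type and, if available, a confirmed null will help identify nonspecific bands. She should also check what the antibody recognizes, because one against the C terminus misses N-terminal fragments. Total mRNA is no substitute, as it can even rise in mutants.

**Question 2. What should she do if protein remains or the blot is inconclusive?**

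She should put the screen on hold and obtain a true null. This step matters most. She can delete the coding region or disrupt an essential exon shared by all isoforms, then verify protein loss, since a CRISPR frameshift can spare a shorter product.

Next she should score the new null, the upstream deletion, the cue null and wild type together. She should record both how many worms are affected and how far short the cells stop, confirm this with an independent cell marker, and exclude background effects by rescue, a second null or a deficiency.

**Question 3. How does that comparison determine the screen?**

If the two nulls match, the gap that motivated the screen is gone. This supports a shared pathway, although it neither proves binding nor excludes a co-receptor. If the receptor null remains milder, she should screen in that strain and confirm hits with double mutants. Hits in a leaky strain would be ambiguous, because weakening either the same pathway or a parallel one can enhance a partial allele.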